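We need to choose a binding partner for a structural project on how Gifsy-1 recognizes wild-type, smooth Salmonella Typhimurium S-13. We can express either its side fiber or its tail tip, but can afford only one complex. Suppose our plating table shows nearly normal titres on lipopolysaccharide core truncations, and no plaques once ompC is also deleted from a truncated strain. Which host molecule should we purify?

Most people would purify OmpC, since the table seems to dismiss the core and single out the porin. That would capture a route wild-type infection does not need. On this host, O-antigen keeps the tail tip from reaching outer membrane proteins, and attachment depends on the side fiber binding the core's branch galactose, Gal II. Truncation takes away O-antigen as well, allowing entry through OmpC without that sugar.

Verify this in your stocks before spending the budget. Above all, delete waaB in the smooth parent, check on a silver-stained gel that O-antigen persists, and complement the deletion. Expect resistance in the mutant and restored plaques with the plasmid. Alongside it, delete ompC in the smooth parent, which should stay sensitive. Finally, compare adsorption on the truncations with that on a complete-core strain lacking O-antigen, to reveal the core contribution that your titres barely register.

If those checks agree, purify core oligosaccharide that retains Gal II and pair it with the side fiber.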